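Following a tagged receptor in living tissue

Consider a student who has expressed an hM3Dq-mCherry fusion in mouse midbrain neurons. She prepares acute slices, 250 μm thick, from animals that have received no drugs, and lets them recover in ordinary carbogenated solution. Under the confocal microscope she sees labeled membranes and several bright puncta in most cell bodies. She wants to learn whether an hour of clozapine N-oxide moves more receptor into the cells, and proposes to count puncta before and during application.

The receptor here, hM3Dq, is a designer receptor engineered to be practically insensitive to acetylcholine, the transmitter of its parent. The tissue therefore has no effective agonist for it, and the student's ordinary recovery is appropriate.

A natural neuropeptide receptor such as NTSR1 calls for more care. Peptide probably escapes during slicing and triggers internalization ahead of the experiment, so the added agonist seems weaker than it is. In that case, slices wait in a reversible antagonist (1 μM SR48692 for NTSR1) until they are imaged. Blocking hM3Dq would offer no such protection, since nothing released by the blade is expected to activate it.

She should transfer a recovered slice to warm, carbogenated ACSF, acquire an initial stack, apply her agonist and revisit the same cells at 15-minute intervals. Vehicle-treated slices imaged on the same schedule will reveal bleaching and any drug-independent change. Each slice is evaluated against its initial count. The puncta already visible are no reason to alter the preparation, as mCherry fusions commonly accumulate in intracellular compartments.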